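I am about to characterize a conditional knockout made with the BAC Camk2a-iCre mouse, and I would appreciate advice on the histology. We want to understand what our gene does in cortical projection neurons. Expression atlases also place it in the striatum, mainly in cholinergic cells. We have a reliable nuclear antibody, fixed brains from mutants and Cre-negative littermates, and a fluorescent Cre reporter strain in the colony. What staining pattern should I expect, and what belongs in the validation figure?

Expect loss in both places. Although widely used for projection neurons, your driver also recombines in roughly four out of five striatal cholinergic interneurons. With efficient excision, positive striatal nuclei should fall by around 80–90%, and the cells may remain in normal numbers. A figure showing only cortex would conceal this.

Start by confirming which transgene your colony carries, as separately made Camk2a lines are not interchangeable.

Next, stain control striatum for your protein together with choline acetyltransferase (ChAT). Show the overlap in both directions. The share of protein-positive cells that contain ChAT is f.

Then cross the driver to your reporter and score ChAT cells one by one. The share that are fluorescent is r. Do not judge this at low magnification, where labeled spiny neurons swamp these rare cells.

From those values, predict mutant density as control density × (1 − f × r). With f close to 1 and r around 0.8, about a fifth remains, as long as the protein has turned over and other expressing cells are untouched.

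Now test the prediction by counting positive nuclei per square millimeter in equivalent sections from each genotype. This is the essential panel. Your locus may recombine differently from the reporter, and my estimate draws on little evidence, confined to rostral dorsal striatum in juveniles.

Beside it, plot ChAT cell density. If that holds steady, living interneurons have lost the protein. If it declines, investigate both cell loss and weaker ChAT expression.

Should both populations prove affected, use Cre virus in cortex to isolate the cortical role. ChAT-Cre can probe the cholinergic contribution, but it also acts in nearly all basal forebrain cholinergic neurons. Look for your protein there, and if it is present, use striatum-restricted deletion or local rescue before crediting the striatal cells.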